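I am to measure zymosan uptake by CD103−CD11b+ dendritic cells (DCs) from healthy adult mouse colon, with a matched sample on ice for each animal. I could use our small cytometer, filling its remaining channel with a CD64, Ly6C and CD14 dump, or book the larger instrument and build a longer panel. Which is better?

Particles merely sticking to cells would be the obvious worry, but the cold samples account for that.

What bothers me is letting an imported marker rule decide identity. Unrelated cells share markers, so a rule can group them in tissues where it was never validated. A supposedly brain-specific fly driver, for instance, also labels nerve cord neurons, which probably cause a sleep change credited to the brain.

My equivalent is the CD64−CD24+CD103−CD11b+ gate. In colon, roughly 30% of it is CD14+, comprising both DCs and avidly phagocytic macrophages without CD64, F4/80, CD88 or CX3CR1. Excluding only CD64 would exaggerate uptake, while our dump would erase a real DC subset.

I'll book the larger instrument and give CD14 and CD26 their own channels. I'll measure uptake in both CD26+ populations, whatever their CD14, and report CD14+CD26− cells separately as macrophages.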